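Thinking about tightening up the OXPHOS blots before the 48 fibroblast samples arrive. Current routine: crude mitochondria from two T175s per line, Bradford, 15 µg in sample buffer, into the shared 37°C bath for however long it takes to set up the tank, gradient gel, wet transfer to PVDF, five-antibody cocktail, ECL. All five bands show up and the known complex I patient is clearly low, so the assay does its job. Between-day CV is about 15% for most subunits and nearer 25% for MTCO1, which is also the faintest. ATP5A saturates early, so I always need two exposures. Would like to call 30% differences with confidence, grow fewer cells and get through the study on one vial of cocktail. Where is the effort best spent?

Spend it on a common reference and replication first. At 15% CV, a single measurement puts a 30% drop only two standard deviations from normal. Three independent runs bring the error to about 9%, or 14% for MTCO1, before allowing for variation between control lines.

In order, I would do the following:

- Make one pooled control prep for the whole study and freeze single-use aliquots. Run it at 25, 50, 100 and 150% on every gel to correct for day effects and check linearity. Normalise to total protein, with citrate synthase or VDAC to check mitochondrial enrichment.

- Time the 37°C step, and test whether you need it. It's your obvious uncontrolled variable, and very hydrophobic proteins can lose signal even at 37°C, probably by aggregating. MTCO1 may or may not be affected, so split one prep in sample buffer before warming it. Compare 5, 15 and 30 minutes in a heat block with 45 minutes at room temperature, then fix the time and temperature that give the clearest MTCO1 without weakening the other four bands.

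- Try 5 to 8 µg per lane. This saves cells and eases ATP5A saturation, but let MTCO1 set the lower limit. If no load suits both, keep two fixed exposures, which cost very little.

- Pilot one T175 and one T75 against your current prep, using a control and the complex I patient. About 40 µg covers triplicates and a repeat. Include whole-cell lysate at 20 µg too: if MTCO1 is quantifiable, you can skip fractionation and its variability.

- Budget the cocktail now. A 15-well gel holds ten samples plus standards and ladder, so triplicates need 15 gels, or about 20 with pilots and healthy controls. At 3 ml per pouch and 1:1,000, that's 60 µl, which you can scale to your dilution. Small fresh volumes are safer than reuse, because the five antibodies may fade unevenly.

Before the samples arrive, run the revised method on three days, aiming for CVs near 10%. Then randomise samples across gels and include at least five healthy lines at similar passage and confluence. If MTCO1 stays above 20%, blot it separately or confirm borderline cases with complex IV activity.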